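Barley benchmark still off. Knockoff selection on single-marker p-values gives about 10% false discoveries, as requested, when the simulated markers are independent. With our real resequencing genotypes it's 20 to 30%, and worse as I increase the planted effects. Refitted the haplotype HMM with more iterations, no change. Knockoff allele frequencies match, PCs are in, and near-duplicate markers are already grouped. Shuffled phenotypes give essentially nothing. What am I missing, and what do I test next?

My best bet is the pairing of HMM knockoffs with single-marker p-values. If knockoffs underreproduce LD or relatedness, null markers track causal ones better than their knockoffs do, and single-marker tests turn that into false wins that grow with effect size. Matching frequencies doesn't establish exchangeability, and shuffling removes the signal that would leak.

I'd test in this order:

- Check the scoring. Count discoveries per group, and make sure the knockoffs were generated for those same groups.
- Compare null markers' correlations with planted markers in other groups against their knockoffs', after removing PCs. Consistently stronger real correlations confirm the mismatch. Nearby hits implicate local LD, while distant ones implicate structure.
- Simulate genotypes from the fitted HMM and rerun using those known parameters. Recovering 10% points to model misfit, while continued inflation points to the sampler or filter.

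For local misfit, try sequential regression knockoffs, which fit those correlations directly. Regress each marker in turn on nearby correlated markers outside its group and their existing knockoffs, then add residuals, permuted jointly within groups, to the fitted values. More haplotype states or wider groups may help, but HMM inflation can persist even with 50 states and only common variants.

If the lines are inbred, check that you aren't modelling two independent haplotypes, which gives matching frequencies but far too many heterozygotes. For structure, use knockoffs that account for it, such as those in KnockoffGWAS.

Also try lasso coefficient differences, fitting real and knockoff markers jointly so causal markers absorb their neighbours' signal. No fix is guaranteed with barley's long-range LD, so validate each generator and score together, averaging the false discovery proportion over hundreds of planted traits on your real genotypes. If inflation persists, fall back on a kinship mixed model and report broader loci.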